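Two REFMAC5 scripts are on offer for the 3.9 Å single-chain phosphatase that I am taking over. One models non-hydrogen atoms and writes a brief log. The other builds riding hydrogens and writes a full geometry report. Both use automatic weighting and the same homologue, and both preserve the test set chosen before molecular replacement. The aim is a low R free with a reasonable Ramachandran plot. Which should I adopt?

A contaminated test set is the standard concern with an inherited project, but these reflections were set aside at the start and stay that way.

The second script appeals because it seems to offer more physical realism for no more parameters. Yet a fuller description changes the function being optimised, and nothing guarantees that it will predict unseen data better. That has to be found out for each method.

For hydrogens in REFMAC5 at worse than 3 Å, it usually predicts them less well: R free ends up about half a point higher, and the occasional gains are small. The reason has not been identified. By choosing the apparently more thorough script, I would probably lose ground on my main criterion.

I will adopt the first, write MAKE HYDROGEN NO explicitly, and get my geometry report from MolProbity afterwards. The weighting stays automatic. I will also make sure that the restraints come in succession, with 40 cycles using the homologue and no jelly-body term, then 20 on that output with jelly-body sigma 0.01 and no homologue.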